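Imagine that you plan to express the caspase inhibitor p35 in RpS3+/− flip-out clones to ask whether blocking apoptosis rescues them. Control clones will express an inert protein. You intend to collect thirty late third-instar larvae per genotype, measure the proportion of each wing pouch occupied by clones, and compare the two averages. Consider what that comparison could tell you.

**1. What could raise the p35 average even if p35 did nothing?**

A larger share of females could, since Minute coverage is lower in males. Make each thirty about 15 of each sex, from one vial, and heat-shock the genotypes together. Compare the sexes within each genotype. If they differ, your first try should be p35 against control within each sex, repeating the controls in every batch.

**2. Would smaller male clones mean that males kill more losers?**

That does not follow. Border apoptosis in these clones shows no detectable sex difference at this stage. The best bet is that male Minute cells grow more slowly relative to their neighbours, though you might also suspect timing or deaths that a late stain misses. Just report lower coverage.

**3. Would unchanged coverage mean that p35 failed?**

No, inhibiting apoptosis can reduce death without increasing area. Score the fraction of apoptotic loser cells within 8 µm of the border. If that falls while same-sex coverage stays level, conclude that p35 reduced death without restoring territory.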